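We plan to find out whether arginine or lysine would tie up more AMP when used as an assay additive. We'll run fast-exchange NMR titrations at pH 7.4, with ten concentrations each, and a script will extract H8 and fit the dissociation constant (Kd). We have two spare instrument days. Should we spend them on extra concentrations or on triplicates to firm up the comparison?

Both options collect more of the same readout. When every repeat shares an influence, their agreement overstates how well the answer will travel. Psychologists see this with certain attention scores, which are consistent within a session but retest poorly, probably because of temporary states. If so, adding trials to the same session wouldn't cure it.

Your shared influence is H8, and unlike a mood it will still be there tomorrow. Different AMP protons can give Kd values that put two ligands in opposite orders, so you could become very confident about the wrong additive.

Change the script first, which costs no instrument time. Have it fit every resolved, nonexchanging proton separately. If any outliers are just small or near-linear shifts, rank on a shared Kd and show the spread. If big, saturating shifts disagree, report each. Check that no single proton's removal changes the winner. Then use the spare days for replicates to get intervals, and cross-check with another technique, because pooling is still unvalidated for this kind of binding.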